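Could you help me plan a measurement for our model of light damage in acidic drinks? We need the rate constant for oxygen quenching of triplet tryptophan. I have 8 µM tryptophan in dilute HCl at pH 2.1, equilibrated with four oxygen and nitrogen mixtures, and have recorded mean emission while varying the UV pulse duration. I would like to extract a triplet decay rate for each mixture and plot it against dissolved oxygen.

Those decay rates need new samples first. With HCl alone, emission climbs between about 0.5 and 10 µs, seemingly from light-driven proton loss, concealing the triplet and corrupting your slope.

1. Include 40 mM HEPES at pH 2.1. Despite its usual neutral range, it suppresses the climb, evidently through quicker proton exchange.
2. At maximum irradiance, confirm that curves converge across 0–40 mM.
3. Repeat each gas mixture at several irradiances, extrapolating the triplet relaxation rate to zero light to obtain kt.
4. Fit kt = k0 + kq[O₂]. The slope kq is your quenching constant.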